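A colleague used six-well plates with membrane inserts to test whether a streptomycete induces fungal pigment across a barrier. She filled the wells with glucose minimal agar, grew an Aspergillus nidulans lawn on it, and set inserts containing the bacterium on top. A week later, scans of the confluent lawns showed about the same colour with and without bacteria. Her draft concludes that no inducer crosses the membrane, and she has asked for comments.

The conclusion is premature, because a confluent lawn may barely respond even when an inducer crosses, possibly because too many cells share it. A membrane does nothing to solve that. She should refill the wells with salts agar lacking added carbon and nitrogen, start the fungus on one small nutrient plug, and give the bacterium its own plug inside the insert. She can then score the sparse hyphae spreading beneath the membrane. The benefit is unproven in inserts, so she should run lawns alongside and include bacteria-free wells to detect starvation pigment.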